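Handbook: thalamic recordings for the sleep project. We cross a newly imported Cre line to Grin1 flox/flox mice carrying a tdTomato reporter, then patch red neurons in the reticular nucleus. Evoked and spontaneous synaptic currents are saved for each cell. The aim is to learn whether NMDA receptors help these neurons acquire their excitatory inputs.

1. Pilot each driver, because fluorescence does not guarantee receptor loss. In hippocampal neurogliaform cells, Nkx2.1-Cre removes nearly all NMDA current, whereas Htr3A-Cre abolishes it in roughly a quarter and spares half, in neonates and juveniles alike. Your fractions may differ.
2. Classify every cell, because pooling dilutes effects. With inhibition blocked, divide isolated NMDA current (+50 mV) by AMPA current (−70 mV).
3. Split cells at the lowest ratio among controls of matching age and lineage. Red cells above it provide controls sharing the same slice.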